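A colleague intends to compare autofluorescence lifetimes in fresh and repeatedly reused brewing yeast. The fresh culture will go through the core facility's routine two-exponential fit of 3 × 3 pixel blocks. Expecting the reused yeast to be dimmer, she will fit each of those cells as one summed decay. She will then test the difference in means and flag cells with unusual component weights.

The essential revision is to give both cultures the same analysis. In cultured cells, small-block fits can underestimate lifetimes at low counts, and pooling largely removes that bias. Reused yeast could thus appear to have longer lifetimes through processing alone. The methods can converge with ample photons, but good fits are no assurance: in healthy retinal pigment epithelium, pooled means remain longer even when both fits pass inspection.

Different labs have obtained different results, so she should process several yeast fields both ways with her own software. She should also halve the recordings and compare each cell with itself.

For both cultures, she should sum whole cells' histograms, omitting one-pixel edges, and fit two exponentials by maximum likelihood. Counts should be similar and at least 300.

Flagging by weights is risky, as these repeat poorly in single pigment epithelial cells. Phasor coordinates, the decay's normalized cosine and sine transforms at the laser repetition rate, repeat very well there. Unless her halves support single-cell weights, she should average those by field and flag yeast by phasors.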